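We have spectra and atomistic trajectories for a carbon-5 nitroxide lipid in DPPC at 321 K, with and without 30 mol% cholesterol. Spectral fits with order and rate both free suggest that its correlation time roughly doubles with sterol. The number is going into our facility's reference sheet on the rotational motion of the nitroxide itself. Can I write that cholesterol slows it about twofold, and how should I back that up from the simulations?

The usual approach is to report the label's slowdown directly, and its flaw appears when that number is assigned to unlabelled lipids. Their upper chains can gain considerable order with little change in correlation time. Your sheet, however, describes the nitroxide itself. Nothing is being transferred to the host, so the ordinary reading is right, and you need no host analysis or conversion factor.

Support the entry in the standard way.

1. In each equilibrated frame, form the cross product of the nitroxide's two N–C bonds and scale it to unit length. This gives the axis u.
2. Evaluate C(t) = ⟨P2(u(0)·u(t))⟩ for each membrane, where P2(x) = (3x² − 1)/2. Pool all probes and time origins.
3. Inspect the tail of each curve. If it is still falling, extend the simulation before trusting a fit.
4. Fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Record the order parameter S and the effective time wτ1 + (1 − w)τ2.
5. Divide the effective time in the cholesterol membrane by that in pure DPPC. Before comparing this with your spectral result, confirm that the fitting software defines its correlation time in the same way.
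6. Calculate spectra from the trajectories, increasing the number of probes until the line shapes settle, and compare them with the measured ones. Because EPR observes the very group you are describing, this is the appropriate validation.

If these agree, write that cholesterol slows this nitroxide's reorientation about twofold, which is a plausible size for carbon 5 in fluid DPPC. State the lipid, temperature, sterol fraction and label position, since gel-phase samples and chain-end or cholestane labels need not behave alike. Results vary among laboratories, so ask users of the sheet to confirm the value with a pair of spectra from their own preparations.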